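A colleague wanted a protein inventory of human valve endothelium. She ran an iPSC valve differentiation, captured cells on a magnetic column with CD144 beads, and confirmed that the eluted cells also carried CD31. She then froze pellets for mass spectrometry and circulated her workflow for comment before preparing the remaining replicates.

The column captures vascular endothelium too, so these pellets will give a blended proteome. For the remaining replicates, follow capture with live fluorescence sorting. Retain CD144+ cells that are LEPR+ and CLDN5−, which enriches for valve and chamber endocardium together, and divert the vascular CLDN5+ cells. An NPR3 pull-down would be no remedy, since valve endothelium lacks NPR3 and would wash through.

Make sure both new antibodies bind intact cells, because one against the cytoplasmic tail of CLDN5 makes everything look negative. The separation is only lightly tested, so verify subtype transcripts in an aliquot.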